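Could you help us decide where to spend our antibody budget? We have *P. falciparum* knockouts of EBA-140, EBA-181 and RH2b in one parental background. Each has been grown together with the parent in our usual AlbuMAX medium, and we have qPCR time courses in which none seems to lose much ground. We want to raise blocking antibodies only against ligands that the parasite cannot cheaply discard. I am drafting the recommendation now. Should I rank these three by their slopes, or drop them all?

Hold the recommendation until you have competed the lines in human serum and AlbuMAX side by side. Your decision rests on the cost of losing each ligand, and that can change severalfold with the supplement. A knockout that lingers for weeks in AlbuMAX may nearly vanish in serum, so your present slopes could lead you to discard a useful candidate.

1. Prepare one base of RPMI 1640 with HEPES, glutamine and hypoxanthine. Give one portion 10% non-immune, blood-group-compatible serum and another 0.5% AlbuMAX II. If you can, blend them 50:50 for a third arm.
2. Reserve enough of each lot for the whole run, note whether the serum was heat-inactivated, and use the same erythrocytes across arms.
3. Give all four lines two cycles on their own in each medium. Otherwise, adjustment to serum could be mistaken for a lasting cost.
4. Pair each knockout 1:1 with the parent as synchronized rings, in replicate 5 mL cultures at 5% hematocrit and 1% parasitemia. Feed daily and dilute regularly to 1%.
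5. Collect DNA at the start and every 48 hours for eight cycles. Measure the knockout fraction p with qPCR calibrated on known DNA mixtures.
6. Fit ln[p/(1−p)] against cycle for each well, omitting points beyond the quantifiable range. Reverse the slope's sign to obtain s.
7. Tabulate s and its uncertainty by ligand and medium, and test each cycle-by-medium interaction. An intermediate cost in the blend supports a supplement effect.
8. Confirm in both media with a second serum pool, another red-cell donor, and an independent or complemented clone.

Keep any ligand with a reproducible, substantial cost in either medium on your shortlist. The evidence for supplement dependence is narrow, its mechanism is unknown, and serum will not always give the larger cost. If a knockout is neutral in both, lower its priority, bearing in mind that neither medium establishes fitness in patients.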